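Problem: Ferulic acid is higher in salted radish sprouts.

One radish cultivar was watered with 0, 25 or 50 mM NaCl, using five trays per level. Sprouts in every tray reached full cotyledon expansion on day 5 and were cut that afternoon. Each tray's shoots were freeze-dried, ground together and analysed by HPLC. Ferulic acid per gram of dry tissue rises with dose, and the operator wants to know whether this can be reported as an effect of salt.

A quick comparison of tray values can mistake a change in the mix of sprouts for a change in their chemistry. That happens when seed germinates unevenly and picks made about a week apart are combined. Fast and slow sprouts can have very different phenolics at the same visible stage, and salt can enlarge the slow group. Such groups need their own samples and their own term in the model.

Here, everything became ready on day 5 at every dose. There is no slow group, and age and exposure time match across treatments. One powder per tray was the right sample.

Proceed with the ordinary analysis. Treat each tray as one replicate, averaging any repeat injections first. Run a one-way analysis of variance with salt level as the factor, and inspect the residuals, taking logarithms if the spread grows with the mean. Compare each dose with the control using Dunnett's test, and give the differences with confidence intervals. If these support the rise, report that salt increased ferulic acid concentration in this cultivar's shoots under these conditions.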